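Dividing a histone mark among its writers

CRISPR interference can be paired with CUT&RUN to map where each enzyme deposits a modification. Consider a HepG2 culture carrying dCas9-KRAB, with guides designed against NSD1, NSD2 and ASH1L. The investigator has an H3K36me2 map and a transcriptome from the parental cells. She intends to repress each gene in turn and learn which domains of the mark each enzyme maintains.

Repression is informative only if the gene was active. In HepG2, NSD1 transcripts reach at most about a hundredth of the TBP level, so its guides will probably yield noise and off-target changes. An unaltered map could then be misread as redundancy.

Before assigning libraries, compare all three genes with TBP in the parental transcriptome. Next, assay the engineered stock by RT-qPCR and immunoblot, alongside an expressing line. Omit undetectable targets, whatever phenotypes have been published. Because scarce RNA does not prove that protein is absent, retain any target whose correctly sized band disappears on repression.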